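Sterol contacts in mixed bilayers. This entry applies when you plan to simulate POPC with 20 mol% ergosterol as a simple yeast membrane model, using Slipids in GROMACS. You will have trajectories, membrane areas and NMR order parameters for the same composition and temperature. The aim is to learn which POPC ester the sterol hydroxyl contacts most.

1. Do not approve the model on area alone. In pure POPC at 300 K, the 2020 update improves headgroup and glycerol order, yet worsens sn-1 order and aligns the ester depths at unchanged area. This is not established for mixtures, so check for it here.
2. Run each version for about 200 ns with 1.4 nm cutoffs, Verlet lists, particle-mesh Ewald and dispersion corrections. Identical settings isolate the parameter choice.
3. Compare per-hydrogen order with your NMR values, since averaging hydrogens conceals splitting. Warning signs borrowed from pure POPC are a mean absolute sn-1 error around 0.03 instead of 0.01, or hydrogens differing by more than 0.02 at sn-1 C2 or C3.
4. Compare mean ester depths. Structural reasoning puts sn-1 deeper, so equality is suspect.
5. Repeat key contact calculations with both versions, because their sensitivity to this choice is uncertain.
6. If both versions fail, examine topology, settings, sampling and analysis. Keep the update if it passes. If only the original passes, use it and report its weaker headgroup and glycerol order.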